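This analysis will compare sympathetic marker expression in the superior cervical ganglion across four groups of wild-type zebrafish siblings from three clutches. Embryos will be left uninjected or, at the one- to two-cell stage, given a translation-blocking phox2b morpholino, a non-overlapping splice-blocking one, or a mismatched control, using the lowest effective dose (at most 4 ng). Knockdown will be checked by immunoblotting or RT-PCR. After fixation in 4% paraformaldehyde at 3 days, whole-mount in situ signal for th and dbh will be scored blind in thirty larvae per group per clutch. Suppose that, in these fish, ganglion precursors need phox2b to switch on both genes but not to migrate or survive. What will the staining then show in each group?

Let's start with the precursors. We are supposing that they migrate and survive without phox2b, so they reach the ganglion site in all four groups. What changes is whether they transcribe th and dbh, which is exactly what our probes report. Both genes normally come on there at about two days, so by three days we should have a clear control signal to compare against.

We should ask whether morpholino toxicity could intrude. Some sequences trigger p53-dependent death in neural tissue, and a dead neuron is as unstained as an undifferentiated one. The mismatch control doesn't fully cover this, because toxicity varies with sequence. But to mimic the result, two unrelated sequences would each have to kill most of this ganglion at their lowest effective doses, which is unlikely and would usually bring cloudy heads and small eyes too. To erase the contrast between groups, the mismatch would have to be similarly toxic. Modest cell death would only deepen a loss we already expect.

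We might also wonder whether knockdown lasts long enough, since growth dilutes the morpholino. Restoring normal staining would require phox2b to recover early enough for both transcripts to build up fully. Morpholinos commonly remain useful through about three days, and we are checking knockdown, so some residual signal is much likelier than full recovery.

We therefore expect strong th and dbh staining in the superior cervical ganglion of nearly all uninjected and mismatch larvae. With either the translation-blocking or the splice-blocking morpholino, most larvae should show markedly reduced or absent staining for both genes, with some variation from incomplete knockdown. The precursors will still be in place, although these two probes won't reveal them. Cells that don't depend on phox2b, such as the diencephalic dopamine neurons, should keep their th signal and show us that the staining worked.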